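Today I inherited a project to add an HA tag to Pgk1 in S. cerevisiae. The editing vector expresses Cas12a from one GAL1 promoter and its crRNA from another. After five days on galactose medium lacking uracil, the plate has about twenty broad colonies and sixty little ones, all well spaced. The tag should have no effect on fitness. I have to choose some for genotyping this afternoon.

On plates made with a two-GAL1 plasmid, the large colonies tend to be poorly edited, because the promoters can recombine. Those cells probably lose the ability to cut while keeping the marker, so they outgrow the cells that are actually being edited. Even a harmless tag is thus more likely to turn up among my sixty little colonies. I will pass over the broad ones and start with ten little ones. Size only improves my odds, so each gets a PCR with primers outside the donor arms, and clean positives go for sequencing.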